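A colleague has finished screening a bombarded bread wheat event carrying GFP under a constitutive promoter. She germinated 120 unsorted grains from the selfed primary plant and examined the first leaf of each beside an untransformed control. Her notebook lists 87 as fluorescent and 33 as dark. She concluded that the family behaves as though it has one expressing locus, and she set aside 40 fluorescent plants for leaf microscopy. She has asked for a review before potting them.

A hasty screen of bombarded wheat can overstate the number of expressing plants by counting glowing endosperms and assuming that the seedlings will follow. That error requires one tissue to stand in for another. Here she sowed unsorted grain and scored the leaves, which are the tissue she will use. Her counts can be analysed in the ordinary way.

1. Check the sample. All 120 grains are accounted for, and none was chosen by appearance, so neither sorting nor failed germination has skewed the ratio. The untransformed control provides a baseline for leaf autofluorescence.
2. Test 3:1. The expected counts are 90 and 30, giving a chi-square of (87 − 90)²/90 + (33 − 30)²/30 = 0.40. This is well below 3.84, so the ratio is retained.
3. Test the alternatives. For 1:1, the expected counts are 60 and 60, and chi-square is 24.3. For 15:1, they are 112.5 and 7.5, and chi-square is about 92. Both ratios are rejected.
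4. Check the wording of the conclusion. "One expressing locus" is appropriate. That locus could contain several copies, and silent inserts would not appear in the count, but she has made no claim about copy number.
5. Confirm the selection. Each of the 40 plants has been seen to fluoresce in its leaf, so no allowance for disagreement between tissues is needed. Going back to score endosperm would not alter which plants she should keep.
6. Pot and label the plants. If the line is to be maintained, collect seed from each plant separately and score the leaves of the next generation, as usual, to confirm expression and find families that no longer segregate.

Her analysis is correct as written, and she can pot the plants today.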